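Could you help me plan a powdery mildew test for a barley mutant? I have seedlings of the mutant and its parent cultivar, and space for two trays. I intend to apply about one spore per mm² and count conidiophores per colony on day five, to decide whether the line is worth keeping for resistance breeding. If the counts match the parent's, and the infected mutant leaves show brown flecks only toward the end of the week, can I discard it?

Use your second tray for a heavier, later assay first. In Arabidopsis, the late-lesion mutant edr2-6 can look susceptible to Golovinomyces cichoracearum in a test like yours, although it has about 80% fewer conidiophores per leaf area than wild type a week after heavy inoculation. That advantage isn't established for barley and its mildew, so take the dose and day below as starting points and make a direct comparison.

1. Put mutant and parent in both trays, using one batch of seedlings and spores.
2. Treat the first tray as you intended.
3. Give the second about 100 conidia/mm², verified on agar-coated coverslips, and stain its leaves with trypan blue on day seven.
4. Colonies there will merge, so count mature conidiophores per mm². Sample five random 0.16 mm² fields on each of ten or more leaves per genotype. Skipping brown or bare fields would skew the count, so include them.
5. Calculate the mutant-to-parent conidiophore ratio for each tray.

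If the second tray's ratio is clearly lower, it is detecting resistance that your routine test misses, and you should keep the line.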